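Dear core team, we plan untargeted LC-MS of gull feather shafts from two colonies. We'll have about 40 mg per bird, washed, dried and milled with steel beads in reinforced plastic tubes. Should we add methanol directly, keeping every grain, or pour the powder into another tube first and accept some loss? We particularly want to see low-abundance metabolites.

Thanks for asking. Your first option exposes a freshly pounded surface to solvent. Such surfaces can release their constituents, which then compete with the sample at the detector.

In hair preparation, beads scratch even reinforced plastic, and methanol extracts contaminants. We suspect feathers will be no different. Your faint metabolites could be suppressed, making the colonies look more alike than they are, and blank filtering cannot bring them back. Missing powder, by contrast, can be accounted for on a balance.

Please take the second option. To check its benefit, send blanks extracted in milled tubes alongside mock-transfer blanks, which should show fewer features and less total signal. Pour each dry sample, without beads, into a clean, tared tube, and don't scrape or rinse. Weigh it before adding methanol, and send us those masses so that we can normalize to the powder transferred.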